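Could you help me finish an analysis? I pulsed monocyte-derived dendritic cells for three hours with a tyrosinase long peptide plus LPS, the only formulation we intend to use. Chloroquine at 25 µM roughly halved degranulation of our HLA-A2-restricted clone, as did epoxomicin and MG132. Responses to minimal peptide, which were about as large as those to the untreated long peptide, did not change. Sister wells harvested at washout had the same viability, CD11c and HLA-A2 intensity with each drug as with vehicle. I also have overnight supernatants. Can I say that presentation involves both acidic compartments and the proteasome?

Yes, your data support that reading.

Chloroquine results become ambiguous when the drug itself lowers surface MHC-I, which can happen at your dose and exposure. Abundant minimal peptide may still stimulate T cells fully, so a shortage of presenting molecules can pass for a processing defect. Your sister wells, however, kept their HLA-A2 under the assay conditions, and your peptide control held at a response comparable to the antigen's. You can go ahead with the ordinary analysis.

1. Subtract the matching no-antigen background from each degranulation value. Do this within each donor and treatment, for the long peptide and the minimal peptide alike.

2. Calculate percent inhibition as 100 × (1 − corrected response with drug / corrected response with vehicle). Plot the donors individually, and treat donors as the independent replicates.

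3. Show the minimal-peptide, viability and HLA-A2 values beside the inhibition data, so that readers can see that the cells remained able to present.

4. Interpret the chloroquine effect as support for a step that requires acidification. Interpret the agreement between epoxomicin and MG132 as support for proteasomal processing in the cytosol. Do not add the percentages together, since the drugs may act on successive steps of one pathway.

5. Measure interferon-γ in your stored supernatants and analyze it in the same way. A weaker effect overnight would not overturn the degranulation result, because reversible inhibition can fade after washout.

6. State that the findings apply to antigen given together with LPS. Simultaneous TLR4 stimulation can make presentation proteasome-dependent, but your question concerns only the stimulated condition, which is the one you tested.

You can write: "In the presence of LPS, the inhibitor profile supports roles for endosomal acidification and the proteasome in cross-presentation of the long peptide." If you later want to establish the cytosolic route firmly, TAP blockade is the usual confirmation.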